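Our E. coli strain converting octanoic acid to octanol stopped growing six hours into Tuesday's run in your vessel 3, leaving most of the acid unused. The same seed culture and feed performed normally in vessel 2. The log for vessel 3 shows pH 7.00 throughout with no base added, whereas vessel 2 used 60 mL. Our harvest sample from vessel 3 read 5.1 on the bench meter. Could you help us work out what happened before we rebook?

The most likely explanation is that vessel 3's pH measurement was stuck at 7.00, so the controller never called for base while the culture acidified. At pH 5.1, roughly 40% of octanoic acid is undissociated, compared with under 1% at pH 7. That form readily enters cells and is much more toxic, which would explain both the arrest and the unused substrate. A failed base pump alone would have left a falling pH in the log.

A working probe shows small fluctuations, and pH 7 corresponds to about zero millivolts, so a perfectly flat 7.00 suggests a shorted cable, a wet connector or a cracked electrode. The other possibilities are a channel left on hold after calibration or set to a manual value. Please also confirm that the exported column is the measured value, because a logged set point with pH control switched off would look the same.

The quickest test is to put that probe, with its original cable and channel, into pH 4 and pH 7 buffers without recalibrating. If it reads 7.00 in both, check the hold and manual settings, then swap in vessel 2's cable and probe one at a time and replace whichever carries the fault. If neither helps, we need to examine the transmitter. If it responds normally, check the event log for the control mode, and bear in mind that a damp connector may have dried since Tuesday.

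Please send us both logs, and rebook with the same strain and feed, using vessel 2 if the fault hasn't been found. Cap the probe connector for autoclaving, prime the base line, and confirm that briefly raising the set point starts the pump. Compare a fresh sample on the bench meter before inoculation, before adding octanoic acid and every two hours early on, investigating any gap above 0.2 units. If the culture is growing without drawing base, hold the acid feed until you have verified the pH.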